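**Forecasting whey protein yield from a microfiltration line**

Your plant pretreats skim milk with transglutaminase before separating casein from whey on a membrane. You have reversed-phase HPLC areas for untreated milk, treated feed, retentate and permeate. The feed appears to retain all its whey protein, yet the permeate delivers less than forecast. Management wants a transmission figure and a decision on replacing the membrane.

**Possible cause:** The feed and retentate may hold less free whey protein than their peaks suggest. Enzyme treatment can consume monomers without shrinking the peaks, probably because cross-linked products co-elute. An inflated retentate value makes a sound membrane look poor. Another HPLC method may be just as misleading.

**Check first:** Treat feed at 0, 1, 2 and 3 U/g protein with matched heating, and compare the samples by non-reducing SDS-PAGE on a 4–20% gel with standards. Dose-dependent fading of whey monomers shows that protein is being lost before it reaches the membrane.

**Recalculate:** Bring each stream and the heated, enzyme-free control to pH 4.6, filter at 0.45 µm, and determine filtrate nitrogen by Dumas combustion. Correct for dilution, subtract non-protein nitrogen, and multiply by 6.38. Transmission is permeate concentration divided by retentate concentration. The fraction surviving pretreatment is treated feed divided by control. These bulk figures include any acid-soluble cross-linked material, so inspect the filtrates on a gel too.

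**Decide:** Rebuild the forecast from these values, and investigate the membrane if transmission is still low.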